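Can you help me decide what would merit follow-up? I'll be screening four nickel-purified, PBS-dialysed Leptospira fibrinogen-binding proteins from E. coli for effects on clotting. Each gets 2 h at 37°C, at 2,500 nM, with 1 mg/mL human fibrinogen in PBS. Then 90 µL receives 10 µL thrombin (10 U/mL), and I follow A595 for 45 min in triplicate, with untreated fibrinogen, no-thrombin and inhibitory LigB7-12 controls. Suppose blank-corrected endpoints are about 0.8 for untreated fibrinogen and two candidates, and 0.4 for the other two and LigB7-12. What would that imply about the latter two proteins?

My first question is whether any recombinant preparation at this concentration would halve the turbidity. For a protein of 30 to 60 kDa, 2,500 nM is roughly 0.1 mg/mL, far too little for appreciable crowding, and dialysis should remove most imidazole and excess salt. More tellingly, two candidates prepared the same way and added at the same molarity leave the endpoint at 0.8. A contaminant peculiar to the active preparations remains possible, but general protein load or carry-over fits poorly. Fibrinogen is about 3 µM, so there is nearly one candidate molecule per fibrinogen, enough for binding to have a substantial effect.

I also wonder what halving A595 means. Turbidity depends on fibre thickness as well as fibrin quantity, so 0.4 could reflect slower assembly, finer fibres or less clot. That limits the wording, but each would be a real effect on fibrin formation.

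I would conclude that these two proteins interfere with thrombin-driven fibrin formation in vitro, about as strongly as LigB7-12 at this dose, and that both merit follow-up. I would compare lag times and slopes in the existing curves, then run a dose response, measure clottable protein and check thrombin activity on a peptide substrate.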